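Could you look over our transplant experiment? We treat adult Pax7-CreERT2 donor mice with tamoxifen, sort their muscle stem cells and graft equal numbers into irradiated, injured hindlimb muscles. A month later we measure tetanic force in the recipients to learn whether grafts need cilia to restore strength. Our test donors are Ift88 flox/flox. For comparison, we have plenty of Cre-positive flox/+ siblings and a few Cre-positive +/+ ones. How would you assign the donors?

Take every control graft from tamoxifen-treated, Cre-positive +/+ donors, even if you must breed more. Muscle stem cells that lose a single Ift88 allele can be less often ciliated and worse at rebuilding muscle. Using your plentiful flox/+ donors as the reference could therefore make the knockout grafts look less impaired than they are.

Give flox/+ cells their own recipients, and never mix them into the control suspension. Support for this dosage effect is limited and may not carry over to grafts, so compare ciliation and force across all three donor genotypes.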